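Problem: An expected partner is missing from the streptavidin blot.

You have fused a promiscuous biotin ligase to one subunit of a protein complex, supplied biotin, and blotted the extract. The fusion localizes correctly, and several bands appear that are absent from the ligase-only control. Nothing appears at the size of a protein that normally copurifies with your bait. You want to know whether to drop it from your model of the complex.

The usual reading is that an unlabeled protein lies beyond the ligase's reach of roughly 10 nm, but this assumes that all proteins take up biotin equally well. As a rough guide, signal ≈ amount near the ligase × proximity factor × ability to accept biotin. A poor acceptor can stay blank while sitting beside the bait.

First confirm that the partner is present. Cut one wide blot into strips, probe them separately with streptavidin and an antibody against the partner, and realign them.

Then do the most informative test, which is to move the ligase onto the missing partner. Check its localization and compare it with the ligase-only control.

- If it labels the original bait strongly, proximity is supported.
- If it also leaves itself and its untagged counterpart faint, it is probably a poor substrate. Even an attached ligase cannot guarantee a strong band.
- If it labels itself well, consider tag position or abundance as reasons for the original gap.
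- If neither direction gives labeling, the question remains open.

Positive labeling does not prove direct binding.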